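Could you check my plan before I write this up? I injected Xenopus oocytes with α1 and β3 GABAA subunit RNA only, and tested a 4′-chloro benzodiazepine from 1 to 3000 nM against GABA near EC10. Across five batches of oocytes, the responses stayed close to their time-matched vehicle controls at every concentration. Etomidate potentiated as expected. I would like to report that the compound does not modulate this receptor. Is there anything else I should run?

Go ahead and write it up. A flat curve can mislead when potentiation at the classical benzodiazepine site offsets inhibition elsewhere, particularly with 4′-halogenated compounds, and that possibility calls for repeating the curve in flumazenil. However, the classical site requires a γ subunit, and you expressed only α1 and β3. There is no classical-site potentiation for flumazenil to remove. Plot the control-corrected responses with confidence intervals, and report no detectable modulation of α1β3 receptors up to 3000 nM under your conditions. Keep the claim to that receptor.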